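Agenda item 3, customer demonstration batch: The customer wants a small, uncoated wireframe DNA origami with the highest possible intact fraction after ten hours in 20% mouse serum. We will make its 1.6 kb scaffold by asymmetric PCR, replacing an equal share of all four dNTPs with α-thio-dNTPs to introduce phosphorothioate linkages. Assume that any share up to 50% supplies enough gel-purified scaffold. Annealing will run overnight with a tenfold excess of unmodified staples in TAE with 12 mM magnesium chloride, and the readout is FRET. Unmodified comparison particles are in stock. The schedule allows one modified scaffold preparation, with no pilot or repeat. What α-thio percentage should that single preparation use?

The quantity to maximise is the fraction of particles that both fold correctly and survive serum. Scaffold yield is not limiting up to 50%, so the choice rests on how substitution affects nuclease resistance and assembly.

Protection should increase with phosphorothioate content, but only the scaffold receives it. Every staple remains cleavable, and random substitution leaves ordinary linkages throughout the scaffold even at 50%. Polymerase incorporation also produces a single stereoisomer, which is not resistant to every nuclease. The benefit should therefore be partial, with diminishing returns as staple damage becomes the main route to failure.

The structural cost keeps accumulating. Each phosphorothioate tends to weaken a DNA duplex slightly, and a wireframe depends on short binding domains with little support from neighbouring helices. An eight-base domain carries about one modified linkage at 15% and about four at 50%. Heavy substitution thus risks incomplete junctions and greater fraying in warm serum, where magnesium is lower than in the folding buffer. Overnight annealing and tenfold staple excess favour assembly, but cannot strengthen a weak domain after dilution. Adequate scaffold recovery consequently says little about whether the particles will be sound.

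The remaining conditions are unremarkable. TAE with 12 mM magnesium is a normal folding buffer, gel purification removes residual nucleotides, and the stocked particles provide the relevant comparison. FRET reports local proximity, however, so a poorly folded batch normalised to its own starting signal could look deceptively stable. With only one preparation, a share that gives some protection while leaving most domains lightly modified is the best-supported choice, although these facts cannot fix the exact optimum.

Use 15% α-thio-dNTPs for each of the four nucleotides. A modest improvement over unmodified particles is more likely than not, but confidence that 15% is the precise optimum is low. Because impaired folding remains a risk, compare the batch's starting FRET with that of the unmodified stock when reporting the ten-hour intact fraction.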